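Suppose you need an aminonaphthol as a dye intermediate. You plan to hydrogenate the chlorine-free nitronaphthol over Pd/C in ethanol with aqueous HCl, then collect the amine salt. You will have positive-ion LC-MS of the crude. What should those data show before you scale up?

Confirming that the nitro compound has disappeared is usual, but overlooks what it became. With Pd/C and HCl, 7′-nitronaltrindole gives some monochlorinated amine, a problem Raney nickel with hydrazine avoids. Whether your naphthol behaves similarly is unsettled.

Replacing hydrogen with chlorine-35 or chlorine-37 adds 34 or 36 units, in their natural 3:1 ratio. So complete small Pd/C reductions in HCl and in acetic acid, seeking a separate peak with that pair. If both show it, trace the chlorine source. If neither does, proceed and recheck at scale. If only the HCl run does, drop HCl.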